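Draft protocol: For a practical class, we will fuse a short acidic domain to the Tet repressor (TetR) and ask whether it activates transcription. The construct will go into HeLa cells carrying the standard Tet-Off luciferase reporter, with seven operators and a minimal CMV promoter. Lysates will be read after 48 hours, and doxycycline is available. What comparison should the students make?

Comments: The usual drug control lifts the whole fusion off DNA, which could credit the domain with its partner's work. That requires the partner to have activity of its own. In *Plasmodium berghei* it can: TetR alone drives a tet-operator reporter, so repressible signal there doesn't establish domain activity.

These are HeLa cells with the standard reporter, however. It is well established that unfused TetR does not activate this promoter in them, which is why Tet-Off needs an added activation domain. The ordinary comparison will do.

1. Transfect replicate wells with equal amounts of the fusion construct, in tetracycline-free medium.
2. Give half the wells 1 µg/ml doxycycline and the others vehicle.
3. Read luciferase at 48 hours, and take a reproducible doxycycline-sensitive signal as activation by the domain.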